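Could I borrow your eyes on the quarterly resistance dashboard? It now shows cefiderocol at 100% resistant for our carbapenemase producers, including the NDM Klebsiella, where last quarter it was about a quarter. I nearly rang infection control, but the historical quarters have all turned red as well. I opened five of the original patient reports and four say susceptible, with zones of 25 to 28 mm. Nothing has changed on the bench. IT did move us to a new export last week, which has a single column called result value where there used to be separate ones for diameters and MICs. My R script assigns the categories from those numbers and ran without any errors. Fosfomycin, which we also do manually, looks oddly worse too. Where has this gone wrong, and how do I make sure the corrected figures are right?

Your script is almost certainly reading zone diameters as MICs. A 25 mm zone becomes 25 mg/L, and since even no inhibition is recorded as 6 mm, every disc result exceeds the EUCAST cefiderocol breakpoint of 2 mg/L. That explains the historical quarters, fosfomycin and the lack of errors. To confirm it, trace your five patients through the script and see which breakpoint is applied. If the exported numbers differ from the reports, or the right rule is being used, look for a faulty join or numbers being compared as text.

Take the dashboard down or flag it, and tell anyone who may have used it. Check too that the export feeds no alerts or surveillance returns.

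Ask IT to restore the separate columns or add method and units, along with the originally reported category. Don't guess the method from the value, because 8, 16 and 32 can be either, and reference lab MICs may be mixed in with your discs. Until that arrives, use the categories reported in the laboratory system.

In R, split by method and choose breakpoints by organism, drug and guideline version. The AMR package does this with as.disk(), as.mic() and as.sir(). Import values as text first, since as.numeric() turns results such as ">8" into NA. Make the script stop on a missing method or a zone outside 6 to 50 mm.

To validate the fix, rerun last quarter with the same breakpoints and deduplication, and compare it with an old export, isolate by isolate. You should recover the same denominator and roughly 25% resistance. Then cross-tabulate calculated against reported categories for every drug and explain each disagreement, allowing for expert rules and breakpoint changes. Keep those records as a test for future exports.

Some real cefiderocol resistance is expected among NDM producers, so check the fifth report. Discs can overcall it in NDM Klebsiella, though, so label that rate provisional until resistant or uncertain zones are confirmed by iron-depleted broth microdilution. Ring infection control if the corrected figures show a rise or a cluster.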